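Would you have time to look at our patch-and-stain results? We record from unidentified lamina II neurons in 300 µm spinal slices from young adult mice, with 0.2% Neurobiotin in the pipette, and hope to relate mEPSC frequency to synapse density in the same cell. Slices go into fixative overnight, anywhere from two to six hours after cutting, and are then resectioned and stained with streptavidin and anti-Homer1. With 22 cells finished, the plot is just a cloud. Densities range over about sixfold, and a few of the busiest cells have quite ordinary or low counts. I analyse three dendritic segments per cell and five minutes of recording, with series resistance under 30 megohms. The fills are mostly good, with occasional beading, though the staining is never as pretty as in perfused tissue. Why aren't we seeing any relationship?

My first suspicion is that the counts partly reflect what happened to each slice. Slicing can cause synapse loss and regrowth over hours, stressed dendrites bead and can lose Homer1 clusters, and overnight immersion fixation makes detection uneven. Your variable interval and poorer staining both fit.

Before recording more, plot density against time to fixation, depth in the original slice and staining batch, marking the beaded cells. Then measure Homer1 in the neuropil beside each dendrite. If your busy, low-count cells sit in poorly stained neuropil, you're probably missing puncta. If the neuropil is bright but their spines often lack puncta, you may have patched GRPR neurons, vertical cells in which many excitatory synapses stain only faintly for Homer1. Also compare the three segments within each cell. If they differ nearly as much as the cells do, you need to sample more dendrite.

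Even perfect counts might correlate weakly, though. Frequency depends on total synapse number and spontaneous release rate, so a large cell with ordinary density can be very busy. Try density multiplied by total dendritic length in your best fills. Lamina II also mixes cell types with very different inputs, and series resistances approaching 30 megohms can hide small events, so check frequency against resistance and noise. With 22 cells, an observed correlation of zero has a confidence interval of roughly plus or minus 0.4, so you haven't excluded a modest relationship.

For the next batch, I'd fix within a narrow window, say two to three hours after cutting, and shorten fixation to two to four hours in fresh 4% formaldehyde. Exclude beaded cells, aim for series resistance below 20 megohms, and collect a few hundred events per cell where possible. Above all, restrict yourself to one population, ideally with a reporter line. If you choose GRPR cells, count with Cre-dependent viral PSD95-tagRFP alongside the fill. Extra PSD95 can alter synapses, so check mEPSCs and spine density against fill-only controls.

Using one population also lets you count it in perfused tissue. If densities there are much tighter, the slice procedure is adding scatter, and I'd fall back on comparing cell types, with physiology from slices and anatomy from perfused animals.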